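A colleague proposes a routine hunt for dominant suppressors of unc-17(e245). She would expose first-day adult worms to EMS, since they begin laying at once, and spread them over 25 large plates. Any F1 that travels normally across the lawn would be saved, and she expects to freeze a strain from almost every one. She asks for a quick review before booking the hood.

Move the EMS treatment to synchronized L1 to L3 larvae. With adult parents, most of her fertile picks would look suppressed yet leave no suppressed offspring, while picks from parents treated as young larvae nearly always pass the trait on. She should bleach the adults, hatch their eggs overnight in M9, feed the hatchlings to the desired stage, and then use 0.05 M EMS for 4 hours. Each F1 mover should be plated alone, and she should freeze strains only from those whose F2 includes movers.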